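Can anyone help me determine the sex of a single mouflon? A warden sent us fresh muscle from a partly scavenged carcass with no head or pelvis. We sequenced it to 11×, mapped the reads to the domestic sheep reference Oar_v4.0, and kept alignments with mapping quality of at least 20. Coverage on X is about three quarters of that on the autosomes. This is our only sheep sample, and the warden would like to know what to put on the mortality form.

That points to a ewe. Although three quarters looks halfway between the textbook male and female values, it is typical of female wild and domestic sheep on Oar_v4.0. Males also run low, at a little over 0.4. Your value is not in itself a sign of mosaicism or mixed tissue, and more sequencing won't lift it past the human female threshold of 0.80.

To make the call, divide each chromosome's mapped reads by its length, and divide the X figure by each of the 26 autosomal figures. Take the mean, Rx, and its standard error, the ratios' standard deviation over √26. Report female if Rx minus 1.96 standard errors is above 0.65. Male would require Rx plus 1.96 standard errors to be below 0.50. Otherwise, report undetermined.

Ideally you would place cutoffs between the clusters in your own collection, but with one animal, use these assembly-specific starting values. They are provisional, so for extra assurance, run public reads from known ewes and rams through your exact pipeline.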